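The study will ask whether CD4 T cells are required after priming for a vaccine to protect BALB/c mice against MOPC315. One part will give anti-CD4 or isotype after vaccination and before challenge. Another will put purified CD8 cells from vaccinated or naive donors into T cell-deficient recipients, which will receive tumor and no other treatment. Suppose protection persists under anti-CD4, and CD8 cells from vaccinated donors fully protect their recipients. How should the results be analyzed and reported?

Tumor burden after depletion reflects both the loss of the targeted cells and anything else the antibody does. Anti-CD4 appears to slow marrow-homing MOPC315 in vaccinated BALB/c mice, so when depletion is the only evidence, continued protection could conceal a loss that the antibody has offset. Such a study needs an antibody and isotype comparison in unvaccinated mice, and must leave the subset's role open until an offset is excluded.

Here, the transfer recipients have no T cells of their own, receive only CD8 cells, and never encounter anti-CD4. Full protection in those animals holds without either CD4 T cells or the antibody, so restraint by the antibody cannot explain it. The analysis will proceed in the ordinary way.

1. Routine flow cytometry records will be reviewed to confirm depletion, the purity of the transferred cells, and the absence of CD4 T cells in recipients.
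2. Burden over time will be compared between vaccinated mice given anti-CD4 and those given isotype. The mouse will be the unit of analysis, and the difference will be given with a confidence interval.
3. Recipients of CD8 cells from vaccinated donors will be compared with recipients of naive CD8 cells. This ties the transferred protection to vaccination.
4. The two parts will be presented together, with individual growth curves and an account of every animal removed at a humane endpoint.
5. The conclusion will refer to the period after priming, since the donors had their CD4 cells when they were vaccinated.

No additional antibody groups are needed for this claim. If the results are as supposed, the report will state that CD4 T cells are dispensable for this vaccine's protection after priming.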